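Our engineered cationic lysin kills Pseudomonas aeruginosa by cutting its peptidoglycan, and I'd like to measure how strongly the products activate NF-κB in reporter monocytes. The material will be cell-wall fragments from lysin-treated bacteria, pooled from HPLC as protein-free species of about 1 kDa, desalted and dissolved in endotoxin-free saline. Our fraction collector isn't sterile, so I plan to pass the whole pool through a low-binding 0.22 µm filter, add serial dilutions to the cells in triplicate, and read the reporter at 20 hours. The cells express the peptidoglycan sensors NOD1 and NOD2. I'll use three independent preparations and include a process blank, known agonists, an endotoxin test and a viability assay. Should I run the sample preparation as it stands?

Sterile filtration works when the active material is dissolved, is much smaller than the pores and does not stick to the membrane. Large pieces of cell wall could fail the size requirement, but this pool contains HPLC-isolated species of about 1 kDa. These are roughly 1 to 2 nm across, at least a hundred times smaller than a 220 nm pore, and such hydrophilic muropeptides have little tendency to aggregate in saline.

Adsorption is the next possible loss. A cationic lysin could bind to surfaces or gather anionic fragments into complexes that the filter retains. However, the pool is protein-free, so the enzyme's charge no longer matters. Small, polar fragments in saline should have little affinity for a low-binding membrane.

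The filter will also pass soluble contaminants, including endotoxin from Pseudomonas or the collector, which could activate NF-κB independently. The endotoxin test addresses this directly, while the process blank reveals activity introduced by reagents and handling. Desalting limits carryover from the HPLC buffers, and the viability assay would expose toxicity that distorts the dose response.

The remaining question is whether the filtered material can reach its sensors, since NOD1 and NOD2 are cytosolic. Monocytes can take up soluble muropeptides through endocytosis and membrane transporters, and 20 hours allows time for uptake and reporter expression. Any vesicles or particles that might have assisted entry have already been excluded by purification, so filtration removes no delivery route. The known agonists will show whether the cells respond under these conditions. The measured potency will reflect both uptake and receptor recognition, which is appropriate for asking how strongly these fragments activate intact cells.

Filtration is therefore expected to remove stray microbes while leaving the fragments' activity intact, and the three independent preparations will show how reproducible that activity is. The sample preparation should be run as it stands.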